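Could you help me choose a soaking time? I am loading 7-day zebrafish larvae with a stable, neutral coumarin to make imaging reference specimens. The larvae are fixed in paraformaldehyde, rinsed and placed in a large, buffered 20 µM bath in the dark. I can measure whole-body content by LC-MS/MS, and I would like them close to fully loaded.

An ordinary rise-to-plateau experiment will do. In living larvae of this age, uptake and elimination can change during a soak, so a drug such as valproate may be lower overnight than at one hour. Reports on that are mixed, and it needs checking whenever you dose live fish. Your specimens are fixed, however, so they have no active metabolism or excretion. The dye simply diffuses in and partitions into tissue.

Collect replicate pools at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Rinse them all identically, and include a quickly dipped pool to estimate surface carryover. Prepare standards in fixed larval matrix, extending above the bath concentration because a lipophilic dye can concentrate in tissue.

Fit C(t) = Ceq × (1 − exp(−kt)) and soak for about 3/k, which gives 95% of the fitted plateau. Confirm that the late points level off and that the bath has kept its strength. If content is still climbing, extend the series. Otherwise, overnight loading is a sensible routine.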